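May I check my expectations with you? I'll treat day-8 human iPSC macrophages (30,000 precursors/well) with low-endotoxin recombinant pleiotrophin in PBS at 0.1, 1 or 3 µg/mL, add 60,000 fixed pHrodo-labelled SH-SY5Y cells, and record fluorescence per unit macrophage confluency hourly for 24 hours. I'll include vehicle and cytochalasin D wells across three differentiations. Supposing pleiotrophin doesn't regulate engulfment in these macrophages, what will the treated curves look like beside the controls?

pHrodo brightens in acidic phagosomes, so your signal tracks engulfed material, and dividing by confluency adjusts for macrophage coverage. I wonder whether the protein could injure the cells, reducing uptake or shrinking that denominator. That would take appreciable toxicity, though, and you're adding a low-endotoxin growth factor in PBS at ordinary doses for just a day. I see no reason to expect it, and rounding or detachment would show in your images anyway.

So all three pleiotrophin curves should overlap vehicle, starting low, climbing over several hours and probably flattening later, with no consistent ordering by dose. Absolute heights may vary between differentiations, while cytochalasin D should stay near baseline.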